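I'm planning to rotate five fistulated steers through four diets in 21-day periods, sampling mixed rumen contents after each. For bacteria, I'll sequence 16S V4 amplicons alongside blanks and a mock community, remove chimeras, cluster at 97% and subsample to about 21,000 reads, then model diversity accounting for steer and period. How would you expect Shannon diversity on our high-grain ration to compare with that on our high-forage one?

Your signal starts in the rumen, where forage supports many specialists that break down varied plant polymers. Grain supplies rapidly fermented starch and lowers pH, suppressing fibre degraders and favouring fewer fast growers. Some of the previous diet's community could persist, but rumen contents turn over many times in 21 days, so carryover is more likely to soften the contrast than reverse it.

From there, bacteria are divided between fluid, particles and the rumen wall. Mixed contents capture the first two, leaving behind a comparatively small wall community. At extraction, tough or firmly attached cells may stay with the discarded fibre. That would mostly cost you forage diversity, but erasing the difference would take a severe, selective loss, which is unlikely with bead-beating of both solids and liquid.

The recovered DNA then becomes amplicons, including some from archaea and feed organelles, which you should filter out before subsampling. Chimera removal and the mock community address spurious sequences, while blank contaminants should be negligible against this much biomass. Clustering at 97% merges close relatives, and subsampling discards mainly rare ones. Shannon diversity gives little weight to those rare taxa, so 21,000 reads is ample for the comparison.

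I would expect lower Shannon diversity on the high-grain ration, through both reduced richness and reduced evenness. As a rough estimate, the drop might be 0.3 to 1 natural-log units, with the larger end applying if the ration substantially depresses pH. Your crossover is well suited to detecting it.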